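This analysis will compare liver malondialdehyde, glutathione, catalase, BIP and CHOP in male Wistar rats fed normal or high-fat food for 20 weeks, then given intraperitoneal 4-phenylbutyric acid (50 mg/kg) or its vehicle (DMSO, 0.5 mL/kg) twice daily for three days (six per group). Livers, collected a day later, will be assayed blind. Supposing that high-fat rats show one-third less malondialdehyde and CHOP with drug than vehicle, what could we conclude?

4-Phenylbutyric acid acts as a chemical chaperone that eases endoplasmic reticulum stress. CHOP reports that stress, while malondialdehyde reflects lipid peroxidation. DMSO can scavenge radicals, but both groups receive the same modest dose, well below overtly hepatotoxic levels, ending a day before collection. Any solvent shift is therefore shared, and an interaction large enough to produce a one-third difference is unlikely.

Provided the difference exceeds the variation among six rats per group, we can conclude that three days of drug lowered hepatic lipid peroxidation and CHOP in high-fat rats. Lower BIP, with glutathione and catalase moving toward normal-diet values, would reinforce the reading that both stresses were relieved.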